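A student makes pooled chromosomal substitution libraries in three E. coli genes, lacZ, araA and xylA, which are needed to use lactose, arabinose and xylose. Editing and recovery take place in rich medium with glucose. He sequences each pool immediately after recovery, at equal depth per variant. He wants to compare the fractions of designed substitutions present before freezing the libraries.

**When would sequencing this early mislead?** It misleads when presence is used to judge tolerance in essential genes. Defective variants fade at gene-specific rates, so those libraries need about 15 more generations, or longer, until all losses level off.

**Does that apply here?** No. These genes are dispensable in his medium, so defective variants are not awaiting elimination.

**What should he do?** He should divide detected substitutions by designed substitutions using his current reads, then freeze the pools. The fractions describe library completeness and say nothing about enzyme function.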